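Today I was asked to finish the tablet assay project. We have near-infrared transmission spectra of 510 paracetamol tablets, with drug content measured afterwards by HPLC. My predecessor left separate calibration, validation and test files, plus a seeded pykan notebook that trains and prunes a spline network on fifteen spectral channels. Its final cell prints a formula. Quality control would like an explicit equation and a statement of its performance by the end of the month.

A printed formula like this comes from two fits. Training learns a spline on each edge, and conversion then swaps each spline for an elementary function with fitted constants. The second fit can apparently amplify floating-point noise, so the same seed may yield an excellent equation today and a worthless one tomorrow while the network's score stays put. Running each seed once would hide that.

First I'll fix the notebook. The entire calibration set must go through the pruned network right before conversion, because the cached activations might be from one mini-batch. Afterwards I'll refit all constants together for about 200 steps with the sparsity penalty off. This may help, but failures remain possible.

The main work is repetition. I need about ten seeds, and about six identical runs for at least three of them, including the poorest and the one I deliver. Some repeats will share a process and others will start fresh. If the network reproduces, the remaining spread belongs to conversion. I'll write each equation to disk at once, as I may never get it back.

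Using validation tablets, I'll tabulate network accuracy, printed-equation accuracy, number of terms and fidelity: 1 − Σ(e − n)²/Σ(n − mean(n))², where e is the equation's output and n the network's. This separates a bad copy from a bad model. Anything under roughly 0.5 is rejected and counted. The cutoff is tentative, and even high fidelity can hide a real accuracy loss.

Only after choosing will I open the test file. Quality control gets the coefficients, seed and test score, plus median, range and failure count, separately within and across seeds.

Since individual channels tend to convert worse than latent scores, I'll also train with Chebyshev, power or Gaussian radial edges, which need no conversion. I'll cross-validate the basis, seed before initialising, and scale to [−1, 1] by training ranges, clipping and flagging anything outside. That formula may be longer, but it should repeat.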